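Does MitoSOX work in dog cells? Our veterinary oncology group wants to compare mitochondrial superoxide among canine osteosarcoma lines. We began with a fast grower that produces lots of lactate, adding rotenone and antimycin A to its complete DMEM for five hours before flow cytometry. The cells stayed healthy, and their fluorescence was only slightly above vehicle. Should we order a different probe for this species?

Nearly overlapping peaks like yours can arise when glycolytic tumor cells have glucose available throughout a long respiratory block. The likely, though unconfirmed, reason is that glucose provides both ATP and the NADPH that powers antioxidant defenses. Even heavy dosing may then barely register with a working probe.

Before buying anything, rinse the cultures twice in warm PBS and repeat the five hours in glucose-free DMEM with 0.5 µM rotenone and 100 µM antimycin A, trying 1–10 µM antimycin as well. Supplement with dialyzed serum and retain glutamine and cystine. Follow with 5 µM MitoSOX for 30 minutes, still without glucose, then wash and read the viable cells. Shorten the exposure if many die.

Findings vary among laboratories, and I can't promise they carry over to canine lines. Test it by putting treated and vehicle wells in each medium. If glucose is the obstacle, the starved, treated cells will be far brighter, while cells that were only starved or only treated will stay close to baseline.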